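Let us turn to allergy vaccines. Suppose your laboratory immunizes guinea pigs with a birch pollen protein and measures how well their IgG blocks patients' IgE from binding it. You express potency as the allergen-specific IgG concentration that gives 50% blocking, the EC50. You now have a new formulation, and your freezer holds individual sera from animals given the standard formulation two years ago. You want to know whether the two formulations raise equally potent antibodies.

Most of you would immunize one new group and thaw the old sera to run beside it. That controls for changes in the assay. However, antibody quality can also differ between batches of animals, and the thawed sera bring their batch's quality with them. In rabbits, identical vaccination can give potencies two- to threefold apart, even per microgram of specific IgG. That evidence is slim and comes from parasite inhibition, so we do not know the size in guinea pigs. The following design lets you check.

First, and most importantly, immunize the comparator again. Randomize one batch among the new formulation, the standard on its original regimen, and negative controls. Use one facility, one period and equal intervals from final dose to bleed.

Second, set an equivalence margin and size the groups. The confidence half-width of the log ratio is t × s × √(2/n), where t is Student's critical value, s is the between-animal standard deviation of log EC50, and n is the group size. Keep it well below the log of your margin.

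Third, quantify all samples together against the same tag-free allergen, converting ELISA units to mass by regression against affinity-purified specific IgG.

Fourth, titrate each animal's purified IgG, balancing groups across plates. Include the old samples individually, as a separate group.

Fifth, multiply each well's total IgG by that animal's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate the EC50. Report animals that never approach 50% as lower bounds.

Sixth, calculate the geometric mean ratio from the concurrent groups alone. Claim equivalence only if its confidence interval fits inside your margin.

Finally, consult the archive. Disagreement with its own earlier results suggests drift or storage damage. If it passes that check yet differs from the fresh standard group, suspect the cohort or the vaccine lot.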